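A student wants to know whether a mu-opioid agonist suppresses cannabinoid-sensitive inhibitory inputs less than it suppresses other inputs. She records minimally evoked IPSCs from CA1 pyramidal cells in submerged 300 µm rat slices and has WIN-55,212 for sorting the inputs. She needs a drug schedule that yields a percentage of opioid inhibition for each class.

CB1-sensitive IPSCs reveal themselves well before suppression is complete, while it can still be reversed.

**How should she sort them?** She should apply 1 µM WIN for only 2 minutes, at 10-12 ml/min and 32 °C, expecting an average drop near 40%.

**Why not await a plateau?** Long exposures wash out poorly, distorting the baseline for her opioid percentage.

**When can the opioid follow?** It can follow once amplitude is stably restored, after roughly 5 minutes of antagonist-free washing. Evidence for recovery is limited, so she must confirm it in every recording.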